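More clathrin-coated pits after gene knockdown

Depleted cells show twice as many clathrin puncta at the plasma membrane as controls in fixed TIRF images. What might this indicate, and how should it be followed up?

Twice as many puncta most often suggests that pits are lasting longer because maturation or scission has slowed. Density reflects both initiation rate and lifetime, so endocytosis may actually be reduced. The alternatives are increased initiation, including abortive pits, or more flat clathrin lattices. Flatter, better attached cells can also bring more structures into the TIRF field, so check that the difference holds per unit area with identical detection settings.

Start with transferrin uptake. Serum-starve for 30 minutes, give about 10 µg/ml fluorescent transferrin for 2, 5 and 10 minutes at 37 °C, then chill, acid-wash and measure. Normalize to surface binding at 4 °C, because receptors accumulate when endocytosis slows. Reduced uptake supports stalling, while normal uptake leaves compensation or a cargo-specific defect open.

The deciding experiment is live TIRF of tagged AP2 or clathrin light chain, ideally at endogenous levels, every one to two seconds for ten minutes. Measure initiation and lifetimes with cmeAnalysis, and count persistent structures separately, since ordinary pits last roughly 20 to 120 seconds. More initiation with normal lifetimes indicates increased formation. If they persist, electron microscopy of unroofed cells will distinguish flat lattices from deeply invaginated pits.

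Confirm the phenotype with an independent knockdown reagent and a resistant rescue construct before pursuing the mechanism.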